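Binding screens are meant to pick out, from many bacterial extracts, those containing a protein that captures a chosen molecule. With the nucleotide pppGpp, a selective binder can score just under the required value, probably because background binding widens the scatter. It then receives no follow-up.

Peptide searches have a comparable blind spot. They usually consider only fragments with at most two uncut sites, as expected after thorough protein digestion. After a brief, hot digestion, many real fragments exceed that allowance and go unidentified. Each procedure dismisses atypical positives before anyone examines them.

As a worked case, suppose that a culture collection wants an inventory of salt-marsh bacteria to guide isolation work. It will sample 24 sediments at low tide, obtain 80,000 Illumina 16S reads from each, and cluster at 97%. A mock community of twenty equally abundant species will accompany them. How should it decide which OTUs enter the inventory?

The only known positives here are all abundant, and a rule adjusted around them can exclude scarce ones while appearing flawless. Rare marsh bacteria would share the fate of the marginal binder and the long peptide. The inventory would be too short, and worthwhile organisms would never be sought. Unlike a peptide search, however, an abundance filter has no built-in estimate of false discoveries, so artefacts need separate attention.

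The collection should not raise its cutoff simply to make the mock show twenty. It should discard OTUs with one or two reads and provisionally require 0.005% of total reads. An OTU confined to one of 24 sediments then needs about 0.12% of that sample, so the cutoff should come down if credible, locally abundant OTUs are lost. A mock that remains several-fold too rich calls for chimera and contamination checks and a different pipeline. QIIME 1 uclust can leave hundreds of spurious OTUs, whereas UPARSE, mothur and denoisers usually leave far fewer.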